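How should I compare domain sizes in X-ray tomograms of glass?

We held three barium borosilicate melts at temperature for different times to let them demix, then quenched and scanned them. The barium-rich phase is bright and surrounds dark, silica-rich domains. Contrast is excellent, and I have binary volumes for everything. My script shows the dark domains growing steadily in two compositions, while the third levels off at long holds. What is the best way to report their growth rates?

**Best answer**

Volumes like these are snapshots of two liquids coarsening, and during that process droplets of the bright liquid can end up enclosed in the dark one. Your segmentation will rightly mark them as bright. If your script uses a distance transform or local thickness, however, it takes each droplet for a domain boundary. With a droplet of diameter d centred in a spherical domain of diameter D, the largest sphere that fits has diameter (D − d)/2. That could produce your plateau while the domains keep growing.

Before fitting rates, browse the late scans for such droplets. Run 3D connected-component labelling on the bright phase, checking pieces at the scan edge visually. In a copy, assign completely enclosed pieces to the dark phase. Avoid 2D filling, which erases genuine bridges. Remeasure all three compositions, keeping the originals for phase fractions.

The case for this correction is mainly geometric, so verify it with manual boundary-to-boundary widths in scans with and without droplets. If the third curve catches up, inclusions caused its plateau.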